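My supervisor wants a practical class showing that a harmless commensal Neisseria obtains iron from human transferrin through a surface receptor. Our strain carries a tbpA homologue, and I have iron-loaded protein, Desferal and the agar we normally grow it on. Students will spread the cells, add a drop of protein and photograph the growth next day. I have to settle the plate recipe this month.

Ordinarily I'd use the least Desferal that prevents a lawn, but patches might then form without any receptor, probably on iron escaping from transferrin. I'll obtain a receptor-null derivative, compare it with the parent over a chelator series, and pick a concentration well inside the span where only the parent grows strongly. Moraxella thresholds may not transfer to this organism or agar. Every class gets the null as a control. Any other mutant gets tested at both ends of the span, since severe restriction can make accessory genes seem essential.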